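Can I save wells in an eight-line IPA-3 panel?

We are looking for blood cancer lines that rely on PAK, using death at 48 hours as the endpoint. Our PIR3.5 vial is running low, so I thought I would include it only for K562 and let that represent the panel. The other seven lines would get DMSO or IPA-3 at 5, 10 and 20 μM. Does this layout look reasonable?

You need more PIR3.5, because K562 cannot vouch for other lines. In some, notably HL-60, this "inactive" isomer can be far deadlier than IPA-3. Run it beside DMSO in all eight, at every dose. If it kills, disclose that without treating it as background or as evidence about IPA-3's mechanism. Turn to another PAK inhibitor and knockdown.

Also seed uniformly, since uptake varies with crowding and cell type. Estimate internal IPA-3 from its one-hour fluorescence in unstained cells (405 nm laser, 450 nm detector): take the gain over untreated cells and divide by diameter³.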